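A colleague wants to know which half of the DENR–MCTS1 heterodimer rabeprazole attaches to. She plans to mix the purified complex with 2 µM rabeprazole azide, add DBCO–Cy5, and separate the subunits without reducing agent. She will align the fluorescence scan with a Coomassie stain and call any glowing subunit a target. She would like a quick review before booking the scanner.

This plan risks naming two targets. When free thiols are left open, MCTS1 picks up signal and DENR appears as a dim smear. The probable cause is that those thiols remove or relocate the disulfide-linked probe. They also react with DBCO–Cy5 itself.

My main change is to include at least 1 mM N-ethylmaleimide (NEM) with the probe. She may fear losing her target to it, but DENR's zinc site labels even in 100 mM NEM. Going by the look of the gels rather than densitometry, capping strengthens and sharpens DENR while MCTS1 fades. Ten minutes at room temperature is enough, followed by 2 hours with 1 µM dye.

Whether capping must come early is still open. Her gel should therefore also carry samples capped beforehand, capped directly afterwards and left uncapped, with a probe-free partner for every condition. She should adopt early capping if it outperforms the quench, and otherwise use the quench.

I would approve the revised plan, and assign the target to DENR if its band survives capping but nearly vanishes in zinc-deficient C34A complex.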